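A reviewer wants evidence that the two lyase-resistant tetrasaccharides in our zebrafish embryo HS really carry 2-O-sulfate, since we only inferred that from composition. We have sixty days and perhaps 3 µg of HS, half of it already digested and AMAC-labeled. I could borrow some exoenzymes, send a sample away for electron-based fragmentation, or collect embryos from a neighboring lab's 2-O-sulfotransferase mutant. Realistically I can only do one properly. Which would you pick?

I'd borrow the exoenzymes, specifically the heparin-type Δ4,5 2-O-sulfatase as the deciding test and its partner unsaturated glycuronidase for support. They need only picomoles and suit your labeled material because the AMAC stays on the reducing end while they work on the other. The limitation is that they report only on the nonreducing terminal uronate.

Spend the first two weeks on AMAC-labeled standards with and without 2-O-sulfate, ideally including a 2-O-sulfated tetrasaccharide, at the levels you expect in your sample. Remove excess label, reductant and DMSO, checking recovery on the standards first. Then split enough sample for four clearly detectable injections into no enzyme, glycuronidase alone, sulfatase alone, and sulfatase followed by glycuronidase. Use the lender's conditions, or start with 10 to 20 µL of 25 mM ammonium acetate near pH 7, overnight at 30 °C in the dark. The ordinary disaccharides in your digest provide handy internal controls for enzyme activity.

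A terminal 2-O-sulfate makes the peak shift with sulfatase (losing 80 Da). It may shift again with both (losing another 158 Da), but don't require that or offer glycuronidase resistance as evidence. Tetrasaccharides with 3-O-sulfate can resist even with a free 2-OH, while your controls digest normally. If sulfatase leaves the peak unchanged, that position is probably unsulfated, and cleavage by glycuronidase alone confirms it, though an internal 2-O-sulfate remains possible. Be prepared for this result, because lyase resistance often reflects 3-O-sulfation, which could account for your extra sulfate.

Electron-based fragmentation could locate an internal sulfate, but two minor components from 3 µg of HS probably amount to nanograms, which makes it a gamble. The mutant brings breeding, genotyping and compensatory sulfation changes, so even a vanished peak would be indirect evidence.

Keep the undigested half for a confirmatory repeat. If the enzymes don't support the assignment, report the compositions and the terminal result, and state that the remaining positions are unassigned.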